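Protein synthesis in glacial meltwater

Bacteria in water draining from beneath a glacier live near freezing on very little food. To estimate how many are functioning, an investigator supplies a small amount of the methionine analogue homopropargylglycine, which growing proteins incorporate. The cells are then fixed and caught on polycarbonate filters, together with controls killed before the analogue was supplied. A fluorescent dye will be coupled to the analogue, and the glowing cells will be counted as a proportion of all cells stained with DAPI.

When incorporation is slight, the proportion counted depends strongly on coupling efficiency and background. An ordinary azide dye can overlook every second active cell. The customary agarose embedding, if done first, makes matters worse by approximately doubling background.

The dye is therefore coupled on bare filters, using a copper-chelating picolyl azide. Each wedge spends 30 minutes in darkness at room temperature in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide. Three rinses in about 20 ml of ultrapure water follow, then 10 minutes of drying at 37 °C. Any embedding for hybridisation comes afterwards.

The wedge is next dried face down on glass coated with 3% gelatine and peeled off, leaving the cells against a background roughly three times lower. At a fixed, long exposure, at least 800 DAPI cells per replicate are scored, with a threshold admitting under 2% of killed cells.

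These magnitudes derive from sparse ocean data. For meltwater, the investigator should compare preparations on a divided filter and confirm recovery by counting before and after transfer.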